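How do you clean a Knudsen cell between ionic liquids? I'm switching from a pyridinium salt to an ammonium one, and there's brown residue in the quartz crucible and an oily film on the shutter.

Remove the crucible and shutter, wash them with solvent, and bake the reassembled cell empty. The oily film is most likely condensed ionic liquid, while the brown residue is decomposed material. If you have a spare crucible, use it, since one per liquid is the best protection against carryover.

1. Let the cell cool, vent with dry nitrogen, and remove the parts with gloves, noting the thermocouple position.
2. Wipe off the bulk, then sonicate the parts separately for about 10 minutes each in acetone and isopropanol, repeating with fresh solvent. For a halide or other water-soluble salt, start with deionised water or methanol. Do this before heating, which would char the film.
3. Wipe the orifice, shields and nearby surfaces with isopropanol on lint-free swabs, because deposits there can re-evaporate. Keep solvent out of the heater and ceramics.
4. If the quartz is still brown, soak it in warm laboratory detergent, rinse thoroughly with deionised water, dry it, and fire it in air at 500 to 600 °C for a few hours in a vented furnace. Fluorinated residues can release HF, so remove all you can first. Avoid abrasives and strong alkali, and replace quartz that is cracked, frosted or still stained.
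5. Reassemble and bake empty under vacuum for several hours or overnight, about 50 to 100 °C above your next working temperature and within the cell's rating.
6. Run a blank at working temperature with the shutter open. Look for a flat microbalance reading and, if available, no pyridinium fragments in the mass spectrum or deposit on a witness wafer. A persistent signal usually means the shields need another clean.

Fill the crucible about a third full with the ammonium salt and degas at 80 to 100 °C, or lower if it is protic, as those can be quite volatile. Ramp slowly and use the lowest workable temperature, since many ammonium salts decompose readily, particularly halides.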